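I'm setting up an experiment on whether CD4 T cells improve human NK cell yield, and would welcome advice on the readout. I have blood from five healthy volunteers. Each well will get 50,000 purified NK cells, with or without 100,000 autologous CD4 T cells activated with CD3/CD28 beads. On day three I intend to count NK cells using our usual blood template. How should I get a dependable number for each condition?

Blood templates define NK cells as CD3−CD56+, which misses those that acquire CD3 while contacting activated T cells. You could lose up to roughly a third or more, probably including helped cells. Excluding CD4 can worsen this.

Instead, dye-label the NK cells for both conditions before mixing. After EDTA dispersal, count live, labelled singlets with NK markers, allowing for dye dilution. Accept dim CD3 and CD4, and set the upper boundary just below that well's T cells. The evidence is narrow, so check each volunteer's loss as 1 − (strict count/inclusive count).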